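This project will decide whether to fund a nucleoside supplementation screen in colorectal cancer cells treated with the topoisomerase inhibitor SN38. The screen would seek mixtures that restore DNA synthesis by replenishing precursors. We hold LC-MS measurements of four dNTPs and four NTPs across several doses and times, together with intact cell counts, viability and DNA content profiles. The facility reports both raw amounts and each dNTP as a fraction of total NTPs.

The decision depends on whether a shortage exists. SN38 blocks replication downstream of ribonucleotide reductase, so we expect some unused dNTPs to accumulate. However, it can also double or triple major NTPs per cell, making adequate pools look depleted in the facility's fractions.

1. We will first compare summed NTPs per intact cell with untreated values.
2. If these agree, we will divide each treated dNTP/ΣNTP fraction by its control fraction. If they shift either way, we will compare dNTPs per intact cell.
3. We will emphasize the mildest exposure that slows replication, because leakage from dead cells lowers raw amounts.
4. We will report absolute amounts and check for early S phase enrichment.

We will recommend the screen if several dNTPs fall markedly on the appropriate scale. Stable or rising pools would undermine its rationale, and one modest decrease would warrant only a targeted follow-up.

Increases may mainly involve dATP and dTTP, but published patterns are inconsistent, so the analyst must verify all four in this line.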